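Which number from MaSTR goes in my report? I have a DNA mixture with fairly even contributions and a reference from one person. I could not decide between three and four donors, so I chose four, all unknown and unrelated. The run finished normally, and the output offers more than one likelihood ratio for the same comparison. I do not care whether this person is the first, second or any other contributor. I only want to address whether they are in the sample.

Those numbers arise because MaSTR scores your person in each position at each locus, then combines the scores in different ways. You want the Overall likelihood ratio (LR), despite its "sub-sub-source" tag: multiply across loci for each position, add the products, and divide by the number of contributors.

The Simple ("sub-source") LR drops the requirement for a consistent position and runs higher. With one donor too many, expect it to put non-contributors above 1, while Overall stays around 1 or lower. The supporting data are sparse, so try simulated non-contributors at both counts.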